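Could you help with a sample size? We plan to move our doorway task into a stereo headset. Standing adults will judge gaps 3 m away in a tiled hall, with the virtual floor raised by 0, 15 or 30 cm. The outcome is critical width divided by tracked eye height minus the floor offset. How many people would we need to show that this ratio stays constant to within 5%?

Before counting people, look at what the outcome is divided by. It is a number from the equipment, standing in for something the participant perceives. If the two respond differently to a manipulation, the resulting bias survives any amount of recruitment.

In scenes shown on screens, apparent eye level can be far from the vanishing point, and can follow a raised floor by roughly a quarter to a half of its rise. That can lift the geometric ratio by around a tenth, twice your margin. The cause is unknown, so I can only suspect that it carries over to headsets. If it does, a large sample could confidently reject constancy even though people were scaling to the height they experienced.

Run a pilot that measures that height for each person at all three offsets. After the gap judgments, keep them standing, fix the gap at 90 cm, and have them move a thin line in the doorway's plane to their perceived eye level. Average eight settings per scene, four starting high and four low, with scenes in random order. Record the line's height above the current virtual floor, and separately its offset from the tracked eyes, which should reveal any upward drift. Size the main study from the variability of the within-person ratio differences, retain the line task, and report the subjective ratio beside the geometric one.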